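A microscopist would naturally assume that a vessel marker outlines every vessel. In fixed rat brain, though, collagen IV staining often fades just where astrocyte cells wrap vessels most heavily, possibly because antibodies can't get past. The best-covered stretches then drop out of the analysis.

My other reading concerns boosting magnetic resonance signals from fungal walls with a dissolved radical. Stirring can give no boost, whereas grinding the fungus in the same solution works, probably by bringing radical and wall polymers together. In each, an apparent fact about the target may really be a fact about the route to it.

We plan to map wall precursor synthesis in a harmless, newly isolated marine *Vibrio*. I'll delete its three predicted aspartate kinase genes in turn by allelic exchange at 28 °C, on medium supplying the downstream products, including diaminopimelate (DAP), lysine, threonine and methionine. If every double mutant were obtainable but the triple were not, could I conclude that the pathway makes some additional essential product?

That inference assumes that everything on the plate reaches the cytoplasm. If the envelope holds one supplement back, as wrapping may hold back antibody and packed polymers the radical, a complete medium will look incomplete. I'd go hunting for a metabolite that needn't exist.

The analogy can't say which supplement to doubt. I pick DAP because *V. natriegens* can be fed threonine and methionine, yet apparently can't be rescued with DAP, perhaps for want of import. The evidence is thin, and my isolate may differ.

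Grinding is no use when I need colonies, so I'll install a tightly regulated kinase gene, lacking the homology arms, before deleting the last chromosomal copy. With it expressed, the triple should be recoverable, and I'll verify it by PCR and sequencing. Then I'll shut it off and vary DAP, holding the other supplements constant. Growth would demonstrate rescue. Without growth, I'll keep the strain complemented and measure uptake before proposing any new product.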